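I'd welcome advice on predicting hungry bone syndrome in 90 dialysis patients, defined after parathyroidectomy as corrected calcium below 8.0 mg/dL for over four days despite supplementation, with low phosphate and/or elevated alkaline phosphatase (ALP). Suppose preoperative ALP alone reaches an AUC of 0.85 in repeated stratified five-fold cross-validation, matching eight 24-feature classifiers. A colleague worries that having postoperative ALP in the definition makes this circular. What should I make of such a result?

Your colleague's concern has a plausible route. ALP changes slowly, so a high preoperative value largely predicts a high postoperative one. If elevated ALP were enough to make someone a case, you would partly be predicting a measurement from itself, and cross-validation would not detect that.

In your definition, though, nobody becomes a case without more than four days of hypocalcaemia despite supplementation. ALP decides the label only in patients who meet that requirement and do not have low phosphate. Even then, the label differs from a calcium-only definition only if their ALP is normal. To inflate the AUC much, there would have to be a sizeable group with prolonged, resistant hypocalcaemia, no low phosphate and normal ALP, all counted as non-cases.

That group should be small. Dialysis patients who need parathyroidectomy commonly have raised ALP already, it tends to rise further after surgery, and those whose skeletons take up calcium for days are especially likely to have it. The ALP clause will mostly confirm cases that calcium has already identified. You can answer your colleague by reporting how many patients met the calcium criterion but failed the rest.

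There is also a direct physiological reason for the prediction. Preoperative ALP reflects osteoblast activity and bone turnover, which determine how much mineral the skeleton takes up when PTH falls. It is unsurprising that one good marker matches 24-feature models trained on about 72 patients per fold, although a sample this size cannot exclude a modest gain from other features.

I would take the result as real predictive performance, with a rough 95% uncertainty of ±0.08 around the 0.85. Preoperative ALP alone discriminates well, the larger models show no advantage in your cohort, and ALP is the sensible predictor to take forward to external validation.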